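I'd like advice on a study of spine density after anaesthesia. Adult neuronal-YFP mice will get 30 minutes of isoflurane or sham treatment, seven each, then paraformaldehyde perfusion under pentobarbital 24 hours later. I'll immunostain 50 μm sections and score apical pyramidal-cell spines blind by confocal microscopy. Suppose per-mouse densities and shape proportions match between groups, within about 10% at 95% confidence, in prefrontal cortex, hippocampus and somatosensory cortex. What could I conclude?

The strength of this negative result depends on its precision. With seven mice per group, a 95% interval of about ±10% implies a between-mouse standard deviation near 8–9%, which is achievable with well-sampled dendrites. At roughly one spine per micrometre, the data would exclude a net gain or loss of more than about one spine per ten micrometres.

A single snapshot could miss matched increases in formation and elimination. Adult neocortical spines turn over at roughly a few percent per day, and hippocampal spines probably do so faster. Doubling both cortical rates for a day would replace only a few percent more spines and could easily go unseen. That limits statements about dynamics, but it does not bias the density measured at 24 hours. New spines take minutes to hours to form, so a day is also long enough for a substantial persistent response to appear.

Pentobarbital exposes the sham animals to an anaesthetic too, which could in principle erase a difference. However, it acts for only a few minutes before fixation, in both groups. It would have to remodel more than a tenth of the spines in that time, and do so unequally between groups, which is unlikely with prompt perfusion.

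Confocal resolution is roughly 0.25 μm laterally and worse axially, compared with spine heads near 0.5 μm and necks of 0.1–0.2 μm. This is adequate for comparative counts and broad shape classes, although subtle neck changes would be missed.

The supported conclusion is that one 30-minute isoflurane exposure produces no change larger than about 10% in apical spine density or shape proportions at 24 hours, in the labelled pyramidal cells of these three regions. This is an informative negative result. Earlier transient changes, turnover and synaptic strength remain separate questions.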